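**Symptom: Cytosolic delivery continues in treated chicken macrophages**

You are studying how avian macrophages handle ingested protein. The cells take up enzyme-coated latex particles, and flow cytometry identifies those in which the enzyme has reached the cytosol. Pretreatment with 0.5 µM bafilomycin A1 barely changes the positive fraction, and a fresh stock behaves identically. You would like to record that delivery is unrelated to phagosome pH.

**Cause.** Such data arise either when delivery needs no acid or when incompletely inhibited pumps still supply enough. Fresh drug at a high dose does not exclude the latter. For now, record only that strong acidification appears unnecessary.

**Remedy.** Evidence for this problem is limited and inconsistent, so test for it in your macrophages.

1. Follow matching pHrodo particles through the chase in untreated, vehicle and inhibited cells. Exclude surface particles by antibody staining on ice, and read the live cells immediately.
2. Divide the rise from baseline under drug by the rise under vehicle. A value reliably above zero reveals continuing acidification, though it is not a pH.
3. Repeat delivery with a parallel ammonium chloride arm, keeping the lowest dose that prevents the rise present throughout. Verify that the enzyme readout still works.
4. Titrate enzyme at fixed total protein, comparing single-particle cells, to find your detection limit.

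**Interpretation.** If only the base stops delivery, mild acidity may matter, but swelling and disturbed trafficking remain alternatives. If delivery survives both agents with neutralisation confirmed, acidification is dispensable within that limit.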